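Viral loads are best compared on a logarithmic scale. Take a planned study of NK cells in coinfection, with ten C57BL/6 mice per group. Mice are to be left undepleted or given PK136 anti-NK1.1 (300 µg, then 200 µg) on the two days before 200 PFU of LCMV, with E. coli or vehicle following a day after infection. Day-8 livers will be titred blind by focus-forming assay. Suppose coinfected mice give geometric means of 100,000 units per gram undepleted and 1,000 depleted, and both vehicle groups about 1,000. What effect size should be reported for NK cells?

In log10 units, the coinfected mice have titres of 5 when undepleted and 3 when depleted, a difference of 2. Both vehicle groups sit at 3, a difference of 0. The interaction between depletion and coinfection is therefore 2 − 0 = 2 logs.

Could 500 µg of antibody improve clearance by itself, perhaps through Fc receptors? The depleted vehicle group receives the same dose and its titre does not move, which argues against any general effect on virus control. The antibody would have to act only during coinfection, independently of depletion, and strongly enough to remove 99% of the virus. That is implausible for an ordinary depleting dose, so the reading stands.

The confidence interval should come from the interaction term of a two-way analysis of the individual log titres. The effect to report is a 2 log10, or 100-fold, reduction in day-8 liver virus with NK depletion in coinfected mice, with no change in vehicle mice, so depletion removes the entire rise associated with E. coli.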